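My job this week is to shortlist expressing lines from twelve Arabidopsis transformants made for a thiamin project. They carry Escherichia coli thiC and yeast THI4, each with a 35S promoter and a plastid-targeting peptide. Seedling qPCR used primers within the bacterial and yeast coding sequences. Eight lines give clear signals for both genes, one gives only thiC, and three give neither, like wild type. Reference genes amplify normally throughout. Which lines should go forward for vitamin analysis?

Expression screens in this pathway can mislead when Arabidopsis carries extra copies of its own THIC and THI1. Shared primers then count both sources, and a fall in native RNA can hide a working transgene. Here the targets are bacterial and yeast sequences, and wild type gives no signal. These measurements already belong to the transgenes alone, so I can read them in the ordinary way.

1. I will check the routine controls. No-template and no-reverse-transcriptase wells should be clean, melt curves should show single products, and amplification efficiencies should be acceptable. The normal reference signals already argue against failed RNA preparations in the negative lines.
2. For each detected transgene, I will calculate ΔCt as target Ct minus mean reference Ct. I will choose a weak but reproducibly positive line as calibrator, since wild type has no signal to divide by.
3. Subtracting the calibrator's ΔCt gives ΔΔCt. Provided efficiencies are close to 100%, relative expression is 2^(−ΔΔCt). I will compare lines within each gene and show the variation between biological replicates.
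4. If the controls pass, the eight lines expressing both genes go forward. I will set aside the thiC-only line and the three negatives, recording their missing transcripts as not detected. Changes in native expression could not explain those blank wells.
5. I will grow the eight beside wild type, harvest at a consistent time of day, and request LC–MS/MS for thiamin, thiamin monophosphate, and thiamin pyrophosphate. The report will give free thiamin and the molar total of all three.

The existing primers are sufficient for this shortlist. Whether the foreign enzymes actually raise the vitamin in plants is the question that the planned chemical analysis will answer.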